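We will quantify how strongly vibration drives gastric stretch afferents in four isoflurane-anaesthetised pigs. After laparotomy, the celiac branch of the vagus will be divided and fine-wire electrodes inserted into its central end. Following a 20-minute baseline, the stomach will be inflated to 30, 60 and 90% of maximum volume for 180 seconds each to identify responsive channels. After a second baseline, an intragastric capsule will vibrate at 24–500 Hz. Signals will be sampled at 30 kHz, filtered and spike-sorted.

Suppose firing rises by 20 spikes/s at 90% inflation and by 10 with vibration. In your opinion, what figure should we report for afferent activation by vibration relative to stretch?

The electrodes are in the central end of a divided nerve, which remains connected to the brainstem but is cut off from the gut. Sensory impulses travelling up this branch stop at the cut and cannot reach them. The spikes recorded there will instead be mainly efferent output.

That output can still rise with inflation or vibration, because gastric afferents in the intact vagal branches drive brainstem reflexes. Selecting inflation-responsive channels therefore does not establish that they are sensory, and spike sorting cannot correct the problem.

I would report no figure for afferent activation. The ratio of 10 to 20 spikes/s is 50%, but it describes a probable reflex efferent response, shaped by central processing and isoflurane. It need not be proportional to the sensory input.

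Repeat the recording from the peripheral end, preferably on a gastric branch, since the celiac branch largely serves the intestine. Confirm gastric receptive fields by local probing, then compare vibration at each frequency with inflation in the same units.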